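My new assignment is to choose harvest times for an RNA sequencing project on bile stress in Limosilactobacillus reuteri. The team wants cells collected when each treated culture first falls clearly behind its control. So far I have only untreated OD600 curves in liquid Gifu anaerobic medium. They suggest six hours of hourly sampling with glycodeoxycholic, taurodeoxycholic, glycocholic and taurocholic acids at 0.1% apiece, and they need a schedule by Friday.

Any harvest time I pick will be only as good as the samples behind it. In this medium, 0.1% glycodeoxycholic acid can turn a culture into a gel during incubation. I could mistake a sampling error for the onset of stress, then schedule a harvest from a tube that nobody can pipette.

I'll therefore use 0.05% for that compound, in both the timing run and the RNA cultures, to keep six hours of sampling possible. It is tempting to cut taurodeoxycholic acid as well, given the common deoxycholate core, but it can be followed at 0.1%, just like glycocholic and taurocholic acids.

There isn't much evidence behind the gelling warning, and our strain may behave differently. Tomorrow I'll incubate each mixture for the full period, inoculated and uninoculated, and test its flow every hour. Anything viscous gets retested at a lower dose.

Then I'll plot 100 × treated OD600 / control OD600 after subtracting blanks, and choose the first sustained drop. The schedule will list the doses, since they could also affect expression.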